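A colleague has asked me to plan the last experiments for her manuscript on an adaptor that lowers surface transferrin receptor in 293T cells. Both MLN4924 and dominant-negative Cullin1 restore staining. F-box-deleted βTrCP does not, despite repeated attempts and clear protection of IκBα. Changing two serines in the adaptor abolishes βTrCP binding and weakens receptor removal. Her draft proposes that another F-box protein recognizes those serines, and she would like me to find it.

Her argument rests on the one result I can't interpret. The two cullin treatments already implicate SCF, but excluding βTrCP depends entirely on a reagent that can miss a real target while protecting a control. Repetition and extra plasmid don't cure that. Such misses are known from very few settings, so I need genetics to learn whether this is one.

What will I measure? I'll use receptor staining without adaptor divided by staining with it, calculated afresh for each condition and line, including her inhibitor samples. No activity gives one.

What must I build? The essential set is parental cells, a βTrCP1/βTrCP2 double knockout, and two stable derivatives with one paralog restored in each. Knockdown could leave sufficient enzyme. After CRISPR, I'll account for all alleles by sequencing and subclone any mixed PCR products, because 293T cells can carry extra copies and a blank blot is weak assurance. If βTrCP2 loss hampers growth and early cuts produce nothing, I'll cut within the WD40 repeats and note that activity might remain.

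What would change her draft? The ratio would move toward one in the knockout and recover, possibly beyond its starting value, with at least one paralog. Recovery guards against off-target and clonal explanations. Restoring only βTrCP1 could mislead me if her adaptor, like Vpu, prefers βTrCP2.

What about the serines? I'll test both adaptor versions in all four lines. If βTrCP explains their difference, the knockout should erase it and add-back should restore it. A surviving gap wouldn't establish her second F-box protein, since such mutations can also disrupt trafficking partners. Any activity common to both versions would suggest a ligase-independent contribution.

Which controls remain? I'll include Vpu-driven CD4 loss as a dependent case and a membrane protein her adaptor ignores. I'll also vary receptor expression, which can alter apparent dependence, and blot total receptor alongside staining.

I'll hunt for another F-box protein if the verified knockout rescues CD4 but her receptor still falls. If knockout and add-back implicate βTrCP, we'll write that it is required and leave direct ubiquitination open.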